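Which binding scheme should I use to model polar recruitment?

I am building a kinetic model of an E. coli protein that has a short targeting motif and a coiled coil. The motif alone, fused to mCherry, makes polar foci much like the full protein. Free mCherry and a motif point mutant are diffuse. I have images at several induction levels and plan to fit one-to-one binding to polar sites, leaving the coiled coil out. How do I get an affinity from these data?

The usual approach is to treat the mCherry fusion as a lone motif and fit a saturation curve, but your data do not show that a lone motif binds. Although called monomeric, mCherry appears to self-associate weakly in bacteria. It could pair two motifs as the coiled coil would, and your fitted affinity would then partly describe the tag. Both controls would be diffuse either way, because both lack a functional motif.

Settle the binding scheme by changing the tag's ability to pair.

1. Fuse the motif to superfolder GFP with lysine or arginine at position 206. This monomeric construct matters most. Read the plasmid sequence, because ordinary superfolder GFP has valine there.
2. Make two dimerizing counterparts, one with alanine at 206 and another with tyrosine replacing asparagine 149. Use the same linker and terminus. If they agree, a quirk of one mutation is unlikely.
3. Express every tag by itself, and check that the full-length protein localizes with the monomeric tag.
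4. Confirm that the fusions are intact and similarly abundant, since association rises with concentration.
5. Count about 100 cells in each of three cultures, and divide the number with foci by the number that fluoresce.

If the monomeric fusion localizes, use it for your induction series and fit an apparent affinity, remembering that the motif might still self-associate. If only the dimerizing fusions localize while free tags stay diffuse, the motif is sufficient when dimerized, and your model should allow for pairing. Check by adding a leucine zipper to the monomeric fusion and looking for restored foci. If only mCherry gives foci, the cause is unknown and I would not fit those images.

The direct evidence for this artifact comes from a single peptide, with dimerization inferred rather than measured, so your motif may be fine. Also, artificial rescue does not establish the native protein's oligomeric state. Measure that before fixing a stoichiometry, and assay function separately if the model predicts activity.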